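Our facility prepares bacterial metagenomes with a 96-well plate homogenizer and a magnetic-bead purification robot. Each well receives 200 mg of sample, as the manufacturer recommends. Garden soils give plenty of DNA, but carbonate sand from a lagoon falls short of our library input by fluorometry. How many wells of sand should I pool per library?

Before pooling, try removing the sand ahead of lysis. In plates as in tubes, grains can lose you more DNA than their attached bacteria add, and every extra well repeats that loss.

Wash with 0.12 M sodium phosphate (pH 8), spin at 500×g for 10 minutes, then spin the supernatant at 10,000×g for 30 minutes, both at 4 °C. Homogenize that pellet.

Success varies among laboratories, and soils often benefit from keeping their solids. For each material, use whole-cell spikes of both Gram types to compare pellet, solids and their combination. Choose by recovery, checking native community profiles too.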